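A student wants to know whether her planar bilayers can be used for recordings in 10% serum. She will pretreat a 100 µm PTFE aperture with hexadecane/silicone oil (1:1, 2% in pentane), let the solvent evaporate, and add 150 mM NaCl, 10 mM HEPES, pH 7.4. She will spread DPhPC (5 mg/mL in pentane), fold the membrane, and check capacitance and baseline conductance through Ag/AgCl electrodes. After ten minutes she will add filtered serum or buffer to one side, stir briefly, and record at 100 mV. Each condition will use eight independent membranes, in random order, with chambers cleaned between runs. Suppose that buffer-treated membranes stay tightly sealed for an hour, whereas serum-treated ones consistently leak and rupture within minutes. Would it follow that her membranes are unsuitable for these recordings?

The inference would fail if something other than serum exposure broke the membranes, so the handling deserves attention first. Adding liquid to one side creates a pressure difference, and stirring stresses the film, but the buffer group receives the same treatment. Residual pentane, a poorly coated aperture or the sustained 100 mV would likewise affect both groups. Random order, cleaning and eight independent membranes per condition make carryover or a run of fragile bilayers unlikely.

An electrical artefact is also conceivable, because serum proteins and thiols can foul Ag/AgCl electrodes and shift their potential. Such offsets would be roughly millivolts to tens of millivolts, however, and would drive almost no current across an intact seal. They would not plausibly explain consistent leakage followed by rupture. Osmotic stress is similarly weak, since serum is close to isotonic with this buffer and is diluted tenfold. Filtration removes cells and large debris.

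What the buffer control cannot reveal is where serum acts. Albumin and lipoproteins might extract lipid, insert into the bilayer, disturb the monolayer at the air surface, or destabilize the hexadecane and silicone oil annulus. The failure could therefore arise at the rim, with the DPhPC bilayer itself being fairly tolerant. That would matter if she claimed that serum lyses DPhPC, or that all planar bilayers fail in serum. Her question is narrower, though. The oil, aperture and monolayers are all parts of the system she intends to use, and a failure at any of them ends the recording. Identifying the weak point could guide a redesign, but would not reverse this result.

Yes, it would follow, with high confidence, that membranes prepared this way are very likely to fail during sustained recordings in 10% of this serum at 100 mV. The result would leave the mechanism open, along with the performance of other lipids, pretreatments or apertures. The experiment tests the intended use directly and has the appropriate control, so she should go ahead as planned.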